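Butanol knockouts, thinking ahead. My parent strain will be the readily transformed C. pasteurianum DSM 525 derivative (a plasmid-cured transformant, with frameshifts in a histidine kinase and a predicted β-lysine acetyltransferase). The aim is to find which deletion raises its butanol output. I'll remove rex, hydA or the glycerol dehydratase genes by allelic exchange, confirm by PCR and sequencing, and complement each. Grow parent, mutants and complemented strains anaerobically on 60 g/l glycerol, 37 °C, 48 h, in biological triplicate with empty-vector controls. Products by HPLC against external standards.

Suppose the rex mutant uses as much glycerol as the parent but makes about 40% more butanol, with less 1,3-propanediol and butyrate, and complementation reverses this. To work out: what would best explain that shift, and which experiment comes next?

A cell growing on glycerol gains two NADH for each molecule taken to pyruvate and must continually reoxidise them. Turning two glycerols into butanol consumes all four, whereas making butyrate leaves a surplus, which the cell can shed by reducing more glycerol to 1,3-propanediol. In the parent, Rex represses NADH-consuming genes until rising NADH releases it from DNA. A cell lacking Rex can express the butanol pathway from early growth, so it makes less butyrate and has less need for propanediol.

That cell also carries two frameshifts, and the kinase lesion could alter its response to accumulating acid or solvent. However, the parent and complemented strain carry them too, and restoring rex reverses the shift. The background could influence the size of the gain in wild-type DSM 525, but it cannot account for this comparison.

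By 48 hours, the cell has probably slowed or stopped growing. Accumulated products still record its fermentation, and equal glycerol consumption argues against the mutant simply having progressed further. Its RNA and NADH at that point would say little about the earlier switch, however, and NADH can change within seconds of air exposure during harvesting.

The best explanation is that losing Rex derepresses NADH-consuming butanol synthesis, redirecting carbon and electrons from propanediol and butyrate and raising yield per glycerol by about 40%. The next experiment is RT-qPCR or RNA sequencing of parent, mutant and complemented strains during early exponential growth and the onset of solvent production, with samples stabilised immediately and products measured alongside. Aldehyde/alcohol dehydrogenase genes, and probably thl and the crt–bcd–etfAB–hbd cluster, should be expressed earlier or more strongly in the mutant and return to parental levels on complementation. NADH-sensitive binding of Rex to those promoters would then establish direct control.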